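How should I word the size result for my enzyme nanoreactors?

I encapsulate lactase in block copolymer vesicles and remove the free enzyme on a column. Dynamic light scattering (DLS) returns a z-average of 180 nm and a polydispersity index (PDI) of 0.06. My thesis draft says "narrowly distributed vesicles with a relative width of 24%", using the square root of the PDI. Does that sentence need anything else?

Keep the 180 nm and the 0.06, but remove both "narrowly distributed" and the 24% for now. PDI is extracted from a faint bend in a correlation decay dominated by the brightest scatterers. It cannot tell what shape they are, and a broad mixture of vesicles and small spheres can score under 0.1. Its square root may be about double the spread of a narrow sample yet understate a mixed one, so no conversion factor will rescue it.

Here is how to get a width you can defend.

1. Look at the preparation by transmission electron microscopy (TEM), noting the size range and any other morphologies. Small spheres can go unnoticed even in a good X-ray fit.

2. Collect small-angle X-ray scattering on a dispersion of about 1% w/w. Get below the first minimum at q ≈ π/R, with R measured to the membrane's midpoint. Several fringes suggest uniform radii. The minimum much further out, near 2π/T, reports the membrane thickness T.

3. Fit a vesicle model, giving R and T their own Gaussian distributions. Hold the stabilizer's radius of gyration at Rg = √(contour length × Kuhn length/6). Model instrumental smearing or drop the affected points by the beamstop, since smearing mimics breadth. Aggregated or multilamellar vesicles need another model, and comparing with empty vesicles helps reveal whether the enzyme contributes.

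4. Quote σR/R, the radius standard deviation over the mean. Roughly 15% is relatively narrow, whereas 30% is broad. Those labels rest on limited evidence, so check them against your images.

5. Compare 2(R + T/2 + 2Rg) with your 180 nm. Agreement supports the diameter alone.

If you have no X-ray access, measure several hundred vesicles, preferably by cryo-TEM to avoid drying distortion. Otherwise write, "The z-average was 180 nm and the PDI was 0.06; size uniformity was not established."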